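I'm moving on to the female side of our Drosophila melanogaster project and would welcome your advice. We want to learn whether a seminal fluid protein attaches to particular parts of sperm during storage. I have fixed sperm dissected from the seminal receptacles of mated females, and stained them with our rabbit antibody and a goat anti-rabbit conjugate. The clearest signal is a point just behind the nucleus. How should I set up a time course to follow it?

First establish that the point is your protein. It lies in the centriolar region, where most goat and donkey IgG secondaries bind mature fly sperm without any primary. Stored sperm may well behave likewise, so your time course could track the secondary alone.

Restain using alpaca VHH or chicken IgY anti-rabbit. Neither is established for stored sperm, so at every time point give stored sperm the secondary alone, and separately substitute matched nonimmune rabbit IgG for your primary. Immature testis cells would be falsely reassuring controls. Follow the point only if both controls stay dark at identical settings.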